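Read a milk plate hastily, and you'll call every Pseudomonas colony with a clear zone a contributor to communal digestion. Some are freeloaders. They secrete the protease that clears the milk, but depend on others for a second enzyme that finishes the job.

Biochemists can be caught out by cohesin, a ring that closes around DNA. They count whatever DNA resists cold salt washing as fully loaded, although DNA held partway through loading resists as well. Both readouts award full credit for part of a process.

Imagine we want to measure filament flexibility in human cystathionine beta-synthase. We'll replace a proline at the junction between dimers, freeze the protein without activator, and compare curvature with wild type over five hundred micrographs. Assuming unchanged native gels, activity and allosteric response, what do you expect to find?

Did you predict slightly bendier filaments? Then you too have credited the whole process on evidence of a part. Catalysis is our clear zone, because dimers accomplish it, activation included. The oligomer band is our washed complex, showing association without proving completion. There may be no filaments to measure, since such a variant can reach the grid almost entirely as dimers.

The clues to trust are the residue's place at the junction and any fall in melting temperature relative to wild type. Measure that, then screen both proteins under identical conditions. Pick individual dimer-sized particles first, with helical symmetry off, and commit to the curvature analysis only if the images actually contain filaments.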